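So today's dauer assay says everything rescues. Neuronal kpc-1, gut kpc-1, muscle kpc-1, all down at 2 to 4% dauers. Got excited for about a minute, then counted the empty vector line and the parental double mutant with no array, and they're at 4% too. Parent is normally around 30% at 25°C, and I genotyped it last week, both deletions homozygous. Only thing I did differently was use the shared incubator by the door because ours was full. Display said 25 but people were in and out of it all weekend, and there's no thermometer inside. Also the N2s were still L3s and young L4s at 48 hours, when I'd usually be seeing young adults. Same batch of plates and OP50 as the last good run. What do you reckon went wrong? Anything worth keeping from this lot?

The incubator almost certainly ran cool. Your N2s were the thermometer: L3s and young L4s at 48 hours suggest something nearer 20°C, and dauer formation can fall sharply with just a degree or two. With the genotype confirmed and the plates and food unchanged, I wouldn't look further.

The run says nothing about rescue either way, because the parent had almost no phenotype to rescue. Keep the counts, labelled as a failed control with suspected low temperature, and keep all the lines. Array-positive animals from these plates are fine for maintaining stocks.

For the repeat, I'd do the following.

- Use your own incubator, checked overnight with a logger or a min/max probe in water on the assay shelf. If you have to share, put the plates in a closed box at the back with the logger inside.
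- Raise all the parents at your usual temperature, do a 3 to 4 hour egg lay, and shift the plates together in shallow, mixed stacks.
- Score array-negative siblings on each plate, since they share its exact temperature history.
- Count the parent and empty vector first, and only score the rest if they're near 30%.

If the parent stays low at a verified 25°C with N2 on schedule, thaw a fresh stock in case it has picked up a suppressor.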